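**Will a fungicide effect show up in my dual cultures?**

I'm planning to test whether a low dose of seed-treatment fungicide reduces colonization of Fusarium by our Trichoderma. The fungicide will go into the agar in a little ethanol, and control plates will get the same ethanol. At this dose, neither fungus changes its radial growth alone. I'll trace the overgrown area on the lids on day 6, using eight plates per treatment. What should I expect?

**Best answer**

Someone will bring up the solvent, but your matched ethanol controls deal with that.

The bigger issue is that a tracing records only a footprint. A treatment can thin out whatever stands on that footprint, or remove something concealed below, while the boundary stays put.

Trichoderma can vary in density over a given area, and it can get into Fusarium by following the agar underneath. I can't tell you whether your fungicide affects either kind of growth. If it does, you could still draw matching outlines and declare it compatible when it has reduced colonization.

Measure the amount of Trichoderma in the whole colony instead. After tracing, lift all the mycelium within the Fusarium boundary, taking care to include the layer on the agar. Weigh, freeze and homogenize it, then extract a weighed portion. Use absolute qPCR with Trichoderma-specific primers and tenfold standards, and work back to copies per colony. Compare treatments on the log10 of that total, since Trichoderma's percentage of the DNA would also rise if the fungicide merely reduced the Fusarium.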